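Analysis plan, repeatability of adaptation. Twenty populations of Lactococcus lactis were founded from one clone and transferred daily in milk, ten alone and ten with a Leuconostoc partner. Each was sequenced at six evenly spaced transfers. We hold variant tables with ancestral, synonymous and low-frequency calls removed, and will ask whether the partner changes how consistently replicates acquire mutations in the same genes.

We will calculate Jaccard similarity, J = |A∩B| / |A∪B|, between replicates' gene sets twice, using all mutations and then only those detected at two or more transfers in their population. Detections will be counted before collapsing to genes. Private, once-seen mutations inflate the union and can create a treatment difference that neither our frequency cutoff nor subtracting chance overlap removes. We will report both treatment differences in mean J, tested by permuting population labels. Conclusions about lasting parallel change will rest on the repeatedly detected mutations.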